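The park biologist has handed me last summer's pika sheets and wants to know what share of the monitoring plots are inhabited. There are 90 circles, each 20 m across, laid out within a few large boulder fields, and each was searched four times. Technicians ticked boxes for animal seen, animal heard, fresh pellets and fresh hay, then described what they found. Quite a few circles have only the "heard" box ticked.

Those circles are small and surrounded by more habitat, so a neighbor's call could be placed inside. Counting every tick would probably overstate occupancy. I'll give each sign its own true and false detection probabilities: P(record) = z·p_s + (1−z)·f_s, where z is 1 if occupied. To estimate both, I'll grade individual observations. Confident sightings and fresh mucus-bound pellets are unambiguous, so they get f = 0 and fix z = 1. Calls, hay alone and loose pellets alone stay ambiguous. Pellets therefore supply both grades, and I need to read the descriptions.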